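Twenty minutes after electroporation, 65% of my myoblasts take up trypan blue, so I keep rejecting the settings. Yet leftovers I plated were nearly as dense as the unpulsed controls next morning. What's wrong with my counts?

Your counts are probably accurate, but taken too early. Electroporated membranes can stay permeable for tens of minutes, especially in the cold, so trypan blue enters cells that go on to reseal and survive. If 65% had really died, the remainder would be unlikely to catch up with controls overnight, so you may be rejecting perfectly good settings.

Next time, let the cells rest for about ten minutes at room temperature after the pulse, then transfer them gently into warm growth medium without spinning. Seed by the number of cells that went into the cuvette, without correcting for trypan blue, and aim for about 30% confluence. At 24 hours, count live attached cells relative to unpulsed controls, then measure delivery at 24 to 48 hours with something like a GFP plasmid. Choose whichever setting yields the most live, expressing cells.

The morning comparison could mislead you if the controls had already reached confluence or the leftover wells received more cells, and that matched, sparse plating covers both. For a same-day check, stain aliquots at 20 minutes, one hour and two hours. A falling blue fraction with a steady total count confirms resealing.

Retest the rejected settings first, since plenty of permeabilisation with good survival is just what you want.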